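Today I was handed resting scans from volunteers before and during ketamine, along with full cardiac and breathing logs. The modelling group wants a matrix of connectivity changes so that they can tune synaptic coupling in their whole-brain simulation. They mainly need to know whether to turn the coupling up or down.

Ordinarily I would regress out motion and the logs, but ketamine's structured artefacts can survive that and inflate correlations. I could send them increases where independent component analysis (ICA) cleaning would give decreases. So I'll identify each run's spatial ICA noise components, remove them jointly with motion and physiology, and compare matrices with and without ICA. Could extra regressors alone flip the sign? I'll pad a tissue-and-motion model with phase-scrambled ICA and physiological regressors (|r| < 0.1 with their originals) to see. The modellers should fit both matrices, with ICA preferred, although it may overclean.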